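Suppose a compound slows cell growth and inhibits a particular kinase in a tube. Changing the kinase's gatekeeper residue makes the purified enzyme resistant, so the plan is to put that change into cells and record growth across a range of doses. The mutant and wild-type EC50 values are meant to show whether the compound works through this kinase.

An EC50 reflects both drug binding and how much inhibition cells can tolerate. A mutation can alter both, so absent resistance cannot by itself exclude the target. In Plasmodium falciparum, resistant CDPK1 is roughly half as active, yet parasites grow normally and are equally or slightly more sensitive.

Each contribution therefore needs its own measurement. Divide phosphorylation of a separate substrate by enzyme amount for both kinases, compare two independent mutant clones with wild type, include an unrelated drug, and measure target inhibition in cells. If the mutant is weakened and resistance is absent, test the compound against suspected backup kinases next.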